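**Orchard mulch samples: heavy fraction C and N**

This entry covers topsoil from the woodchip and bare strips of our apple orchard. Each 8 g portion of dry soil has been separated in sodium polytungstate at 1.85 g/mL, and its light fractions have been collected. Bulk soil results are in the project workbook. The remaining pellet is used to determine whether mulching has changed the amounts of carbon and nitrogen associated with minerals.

1. **Do not wash the pellet; only aspirate the liquid.** Water mobilises organic matter from sodium-loaded soil. Three washes may remove about a tenth of total soil carbon, and unequal losses could distort the mulch effect.
2. Check the reagent powder for C and N, because its residue is analysed too. Standard polytungstate can carry enough N to inflate results, so stock the low-nitrogen grade.
3. Dry the pellet and any transfer water in a tared dish at about 50 °C to constant mass, so dissolved carbon is retained.
4. Record the mass with salt, grind the entire sample to spread the salt evenly, and store it in a desiccator.
5. Tell the operator about the residue before analysis. Acid-fumigate weighed subsamples in a hood if carbonates are present, as these would count as organic C.
6. Calculate each pool as measured concentration × recorded mass / 8 g. Both terms include salt, so its effect cancels.
7. Calculate recovery as 100 × summed pools / bulk content. Nitrogen above 100% suggests contamination.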